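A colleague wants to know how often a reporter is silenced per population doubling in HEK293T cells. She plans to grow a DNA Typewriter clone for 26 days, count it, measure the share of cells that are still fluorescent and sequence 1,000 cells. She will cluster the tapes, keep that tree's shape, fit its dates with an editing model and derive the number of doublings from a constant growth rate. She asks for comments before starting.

The denominator needs a different analysis. The number of doublings is 26r/ln(2), where r is the net daily growth rate. For Typewriter recordings in HEK293T, assigning SciPhy dates to a locked UPGMA topology inflates r more than twofold. Her silencing rate per doubling would come out at less than half its proper value, and the reporter would look much more stable than it is.

She should let the tree's shape and dates vary together in SciPhy under BEAST 2, using tape-specific editing rates, unequal insertion probabilities and a 26-day origin. This will take about a fortnight. The sampling fraction should be estimated too, because entering the counted fraction pushes r down by about a sixth.

Should that run be too costly, she can keep a UPGMA tree built from order-aware distances, stretch each branch by 26/root height and fit a birth-death-sampling model without moving the nodes. That gives slightly faster growth than the full analysis.

I recommend replacing the dating step, confirming that exp(26r) is near her final count, and only then dividing the reporter loss by the number of doublings.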